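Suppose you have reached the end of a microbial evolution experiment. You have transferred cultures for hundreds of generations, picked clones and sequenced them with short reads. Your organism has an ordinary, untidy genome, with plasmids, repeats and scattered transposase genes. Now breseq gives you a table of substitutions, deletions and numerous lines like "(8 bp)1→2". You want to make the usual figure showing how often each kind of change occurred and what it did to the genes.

Most of us would read that line as eight added bases. But think about how an insertion sequence lands. It often duplicates its target, leaving one copy on either side of a kilobase or so of new DNA. Your reads cannot span that distance, and the software may report only the repeat. Take it literally and you will overcount small indels while missing transposition.

So flag the one-to-two calls before you count anything. If their lengths match your elements' target duplications, or recur at unrelated loci, call them probable insertions, even when they are multiples of three. Changes within existing repeats are usually slippage.

Then test the assignment, because we do not know how often this rule misleads. Do clipped reads enter an element from both sides, or do intact reads cross two neighbouring copies? At important sites, run a long-extension PCR from the flanks, compare it with the ancestor and sequence both ends.

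When an element is present, count one event and draw an interrupted gene. Its length is the original plus the element plus one target.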